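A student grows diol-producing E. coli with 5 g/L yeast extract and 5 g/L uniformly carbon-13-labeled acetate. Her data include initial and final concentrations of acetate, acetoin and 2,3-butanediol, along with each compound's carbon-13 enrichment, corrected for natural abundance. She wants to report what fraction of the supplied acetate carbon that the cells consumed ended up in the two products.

**1. Use the ordinary isotope balance. How is it calculated?**

For each compound, multiply its molar concentration by its enrichment and its number of carbon atoms, which is two for acetate and four for either product. Divide the labeled carbon gained in both products by the labeled carbon lost from acetate.

**2. When does yeast extract distort such a yield, and does it here?**

It does so when all the product is credited to acetate, because cells in rich broth can make nearly as much from the extract alone. An unlabeled experiment therefore needs a matched culture without acetate. Her acetate is labeled, so carbon from the extract never enters her numerator. She can proceed with no further subtraction.

**3. Must she repeat the work in another medium?**

No, her measurements answer her question for the broth she used, whether the fraction proves large or small. Moving to mineral medium with aspartate and vitamins would belong to a separate effort to raise conversion. She should report the fraction and state her culture conditions.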